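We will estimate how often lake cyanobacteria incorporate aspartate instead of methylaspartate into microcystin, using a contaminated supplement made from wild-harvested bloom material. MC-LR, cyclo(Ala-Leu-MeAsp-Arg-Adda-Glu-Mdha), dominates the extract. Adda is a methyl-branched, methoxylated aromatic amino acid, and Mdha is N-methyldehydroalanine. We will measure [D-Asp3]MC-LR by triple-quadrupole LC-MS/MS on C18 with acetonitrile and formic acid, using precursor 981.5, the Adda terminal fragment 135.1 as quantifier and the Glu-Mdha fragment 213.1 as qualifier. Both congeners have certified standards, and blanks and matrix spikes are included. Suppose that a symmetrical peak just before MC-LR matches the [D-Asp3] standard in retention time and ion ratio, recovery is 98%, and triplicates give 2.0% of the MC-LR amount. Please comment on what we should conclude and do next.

Let's trace what earns a molecule a place in that 2.0%. It must elute at the right time, weigh one methylene less than MC-LR, and give fragments at 135 and 213. Does any of that require aspartate at position three?

Suppression or extraction loss could distort the amount, but the standards and 98% recovery make that unlikely, and blanks cover carryover. The familiar isomers don't survive either. Losing the methyl from Mdha would move 213 to 199, while losing Adda's methoxy methyl would move 135 to 121.

But 135 contains only the tip of Adda, and 213 contains only Glu-Mdha. Neither includes residue three. A molecule lacking one of Adda's backbone methyl branches would keep methylaspartate and still give the same precursor and both fragments. So would one with glycine for alanine or valine for leucine. From what I know of microcystin biosynthesis, Adda's branches are installed by methyltransferase domains, so an occasionally skipped methylation is plausible. At 2% of the dominant congener, such minor products could matter a great deal.

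Would the retention match rescue us? It helps, especially against the amino acid substitutions, but two isomers each missing one carbon-bound methyl could easily overlap on C18. They could also give a symmetrical peak and similar ion ratios, since the monitored cleavages are unchanged. Spiking shows that we recover authentic compound, and triplicates show precision, but neither identifies the native material. I can't say that an isomer is present, only that this method could count it unnoticed.

We therefore need fragments that locate the missing carbon. Asp-Arg should appear near 272, against 286 for MeAsp-Arg, while the Adda-backbone-Glu-Mdha ion near 375 should drop to 361 if that backbone lacks a methyl.

For now I would report 2.0% as desmethyl MC-LR in [D-Asp3] equivalents, an approximate ceiling for that congener in this harvest. Next, reinject the extract beside both standards, monitoring those four ions across the peak, and base the aspartate estimate on the standard-calibrated 272 signal.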